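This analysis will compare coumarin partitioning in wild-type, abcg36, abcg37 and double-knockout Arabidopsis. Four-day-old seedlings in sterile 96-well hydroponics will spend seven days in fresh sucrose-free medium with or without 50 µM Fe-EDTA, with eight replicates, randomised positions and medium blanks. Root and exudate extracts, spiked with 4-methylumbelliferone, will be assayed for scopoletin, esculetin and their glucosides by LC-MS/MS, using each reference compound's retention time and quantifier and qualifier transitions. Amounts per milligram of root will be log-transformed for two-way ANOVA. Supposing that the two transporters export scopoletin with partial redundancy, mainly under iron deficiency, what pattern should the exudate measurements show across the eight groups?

Before reading exudate levels as transport, I would consider whether something else could be counted as scopoletin. An interfering compound would need to match its retention time and both transitions in the right ratio, and be abundant enough to rival a major root coumarin. That is unlikely, and your blanks cover contributions from the medium and plate. Scopolin can lose its glucose in the ion source and give scopoletin's transitions, but it elutes earlier on a reversed-phase column, so your standards will distinguish them.

Fe-EDTA also does more than feed the plants, since ferric iron can complex and oxidise catechols, lowering their recovery from the medium. That could affect esculetin over seven days. Scopoletin has one of those two hydroxyls methylated and is much less reactive towards iron. Losses would also have to differ substantially between genotypes in the same medium to reorder them, so I would not expect this to change the scopoletin pattern.

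On your supposition, exuded scopoletin per milligram of root should be highest in iron-deficient wild type, lower in each iron-deficient single knockout, and much lower in the double knockout. The singles need not match each other, and either could sit near wild type if the remaining transporter compensates well. The double need not reach zero, because diffusion and other exporters remain. With iron, all four genotypes should be low and much closer together, so the rise on withdrawing iron is largest in wild type and smallest in the double. That should give a genotype-by-iron interaction in your log-scale ANOVA, provided the fold reductions, and not just the absolute gaps, are greater under deficiency.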